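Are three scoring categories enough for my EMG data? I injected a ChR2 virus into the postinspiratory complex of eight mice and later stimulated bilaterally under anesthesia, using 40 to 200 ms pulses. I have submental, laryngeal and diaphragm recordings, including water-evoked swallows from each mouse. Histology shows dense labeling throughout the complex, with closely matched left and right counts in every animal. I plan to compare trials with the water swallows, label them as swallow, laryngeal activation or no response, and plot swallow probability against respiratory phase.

A hasty tally of every trial with submental activity would overcount swallows, because ordinary laryngeal activation sometimes includes some. Your comparison with water swallows takes care of that, and your three categories are appropriate.

An extra category matters when expression is sparse and uneven. Light can then drive both muscle groups with the laryngeal peak first, in bursts that stay within the pulse and lengthen with it. That pattern rests on limited evidence, but it can pass for swallowing. Your labeling is dense and matched between sides in every mouse, so go ahead as planned.

1. Establish each animal's normal timing from its water trials. Laryngeal peak time minus submental peak time should be positive.
2. Mark the onset, peak and end of the light-evoked bursts. For each mouse and response type, regress burst duration on pulse duration.
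3. Score a swallow when the submental peak leads, activity outlasts short pulses, and the slope is near zero. Once triggered, a swallow runs its own course.
4. Score laryngeal activation when activity is mainly laryngeal and tracks pulse length. Score no response when there is no evoked burst, and flag any trace you cannot call.
5. Use the diaphragm signal to bin trials by respiratory phase at light onset. Within each mouse and bin, divide the number of swallows by the number of pulses delivered, and then summarize across mice.

Do not require light-evoked swallows to match the water swallows in size. Real ones can be about a third shorter, with roughly half the submental amplitude, so a strict size threshold would discard them. Expect your curve to be highest during inspiration and early postinspiration. A dip late in expiration is normal and gives you no reason to doubt the injections.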